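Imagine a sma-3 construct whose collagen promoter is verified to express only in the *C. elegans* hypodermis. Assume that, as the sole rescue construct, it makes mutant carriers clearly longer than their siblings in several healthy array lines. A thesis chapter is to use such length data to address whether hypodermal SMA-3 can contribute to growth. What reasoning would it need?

Siblings share a mutant background and a plate, so mean carrier length minus mean non-carrier length estimates the array's effect. A difference of zero would be ambiguous, since rol-6p::sma-3 can fail unaided yet assist pharyngeal constructs. Such results vary between labs, so each checks its own lines. Here the difference is repeatedly positive and expression is confined to one tissue. It follows that the hypodermis can contribute, and neither an elt-3 replacement nor combined drivers are needed to show it. Report the difference for each line and draw that conclusion.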